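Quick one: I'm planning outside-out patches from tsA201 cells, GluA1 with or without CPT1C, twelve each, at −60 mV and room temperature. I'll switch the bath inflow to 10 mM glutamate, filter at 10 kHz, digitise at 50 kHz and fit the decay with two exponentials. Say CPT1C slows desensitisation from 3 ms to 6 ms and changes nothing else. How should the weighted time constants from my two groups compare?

Let's ask what switching a bath inflow is good for. It suits responses that last seconds or hold steady, because it relies on the solution changing faster than the receptor does. Does GluA1 give us that? It desensitises in about 3 ms, whereas a chamber takes roughly seconds to exchange, so we are hundreds of times too slow.

Now we follow the patch. Glutamate creeps up through the micromolar range, and receptors desensitise as they bind it, long before we reach 10 mM. They never open together, so we get little or no peak, followed by a tiny steady current. Any decay we can fit mostly describes glutamate arriving. Our 10 kHz filter and 50 kHz sampling are ample, but they cannot recover a transient that never happened.

So we should not expect 3 ms versus 6 ms. The groups will probably give similar, much longer and scattered time constants, or traces too small to fit, hiding the real effect. We need to put the patch in front of a piezo-driven theta-glass pipette and apply roughly 100 ms steps, confirming a 10–90% exchange time of about 0.2–0.3 ms from the open-tip junction current. Then we should see the twofold difference.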